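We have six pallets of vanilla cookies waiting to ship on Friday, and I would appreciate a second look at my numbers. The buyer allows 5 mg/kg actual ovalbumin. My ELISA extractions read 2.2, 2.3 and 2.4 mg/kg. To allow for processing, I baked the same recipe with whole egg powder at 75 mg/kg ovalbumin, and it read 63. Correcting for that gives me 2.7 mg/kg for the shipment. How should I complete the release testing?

Your reference contains fifteen times the limit, so its 84% recovery may not apply to this shipment. Trace egg in cookies can recover at only 35–40%, with replicates just as tight as yours. You fail below 2.3/5 = 46% recovery, so hold the pallets. That low range comes from one kit and recipe, and certification needs your own data.

1. Bake a blank and references near 2.5, 5, 10 and 25 mg/kg, adding the egg to the dough as a diluted premix.
2. Divide the ovalbumin added by the baked mass to get each true content.
3. Extract each several times alongside the shipment, and calculate recovery as mean reading divided by true content.
4. Unless recovery is flat, interpolate your reading y as c1 + (y − y1)(c2 − c1)/(y2 − y1), where y1 and y2 are the bracketing readings and c1 and c2 their true contents. Do not extrapolate below the lowest reference.
5. Check the curve with an independently made 5 mg/kg batch. Ship only if your cookies read below it by more than the measurement uncertainty.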